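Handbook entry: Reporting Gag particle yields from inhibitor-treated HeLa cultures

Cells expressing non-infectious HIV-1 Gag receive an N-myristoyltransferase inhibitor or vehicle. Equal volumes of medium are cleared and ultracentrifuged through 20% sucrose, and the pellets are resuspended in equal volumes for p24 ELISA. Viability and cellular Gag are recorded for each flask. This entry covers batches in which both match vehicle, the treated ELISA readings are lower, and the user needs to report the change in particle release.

A p24 ELISA detects antigen whether it is soluble or inside particles. In whole medium, soluble Gag can therefore hide an assembly block after myristoylation is inhibited. These samples are sucrose pellets, so the usual reading holds.

1. Confirm that readings lie within the standard curve, because values outside it are unreliable.
2. Divide each treated value by its matched vehicle, since both represent the same volume of medium.
3. Report the decrease as reduced particle release. No further separation is needed, because soluble Gag stayed above the cushion.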